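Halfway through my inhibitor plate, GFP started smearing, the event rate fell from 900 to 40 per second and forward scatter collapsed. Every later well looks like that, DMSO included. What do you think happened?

Most likely you have a partial clog in the sample probe or flow cell. That cuts the event rate and disturbs the cells' path through the laser, so scatter drops and GFP smears. An abrupt change that persists in DMSO wells points away from the inhibitors. Next likeliest is air in the flow cell, from a well running dry or low sheath, followed by a pressure problem such as a loose tank cap or full waste.

The quickest test is to run QC beads, by tube if you can. If they look bad too, it's the instrument. If they're fine by tube but bad from a plate, it's the sampler's probe or line. If both are fine, look at a late well under the microscope for cells that died or were lost during preparation.

Check the tanks and caps, purge any air from the sheath filter, and prime twice. Then run the unclog or backflush routine, followed by 10% bleach or the approved cleaner for 10 minutes and water for 10. If the beads still look wrong, ask the facility to clean or replace the probe.

Plot forward scatter against time to find where it began. Earlier wells are usable if their traces are steady and they have their own controls, but discard everything afterward, as regating won't rescue it. If the leftover cells are still fresh, filter and rerun them with a few early wells for comparison. Otherwise, repeat the plate.

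Next time, resuspend in PBS with 2% serum and 2 mM EDTA at about a million cells per mL, filter through 40 µm mesh, turn on mixing and rinses, and leave 30 to 50 µL beyond what the sampler draws. Also check what was in the first bad well. A toxic dose can release sticky DNA, and a precipitating inhibitor can block the probe, so run any such wells last.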